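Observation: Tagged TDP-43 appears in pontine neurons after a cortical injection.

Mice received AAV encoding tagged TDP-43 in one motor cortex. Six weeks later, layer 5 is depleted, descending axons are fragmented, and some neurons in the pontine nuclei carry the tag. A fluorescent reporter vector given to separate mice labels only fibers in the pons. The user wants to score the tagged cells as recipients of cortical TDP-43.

A reporter given alone shows only how a vector behaves in intact axons. Particles may travel to terminals, escape when those terminals disintegrate, and transduce nearby neurons. This could account for every tagged pontine cell, and raising the dose of a harmless reporter does nothing to test it.

1. Run the essential control by mixing reporter with the damaging TDP-43 dose. Compare it with reporter alone at equal total particles, using the same capsid, promoter and interval.
2. Include TDP-43 alone at damaging and subtoxic doses. Calculate layer 5 survival as 100 × injected-side count / opposite-side count, and inspect terminals with a pathway-specific label.
3. If pontine neurons acquire reporter only during degeneration, score the spread as nonspecific. If they acquire only TDP-43 despite degeneration and sensitive reporter staining, protein transfer gains support.
4. Probe for transgene RNA in situ, and assay isolated pontine cells for vector genomes. This check matters because evidence for vector escape is indirect, and cells might also absorb leaked reporter protein.

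Until then, record tagged neurons following degeneration, with the route undetermined.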